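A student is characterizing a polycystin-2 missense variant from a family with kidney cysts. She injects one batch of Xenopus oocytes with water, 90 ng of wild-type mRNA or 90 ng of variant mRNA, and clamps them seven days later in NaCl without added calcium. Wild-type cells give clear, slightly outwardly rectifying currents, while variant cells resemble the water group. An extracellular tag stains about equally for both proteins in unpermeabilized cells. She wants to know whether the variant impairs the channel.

**1. What would a hasty verdict get wrong in this kind of assay?**

It could call a working channel dead. Even 90 ng of normal polycystin-2 mRNA yields no detectable current at days 3–5, and about a week is needed for a measurable signal. A flat trace from that early window says nothing about a variant.

**2. Does that concern apply to her recordings?**

No, it does not. She recorded on day 7 at an adequate dose, and the matched wild-type cells conducted. The assay could evidently reveal a functioning channel. She has no reason to incubate longer or to rebuild the variant on the activating F604P background, which alters gating and can even reverse the response to polycystin-1.

**3. How should she analyze and report the result?**

She should subtract the mean water-control current at each voltage, compare variant with wild type, and repeat with oocytes from other frogs. The ordinary reading stands: the variant loses function in this assay. Similar surface staining points toward defective gating or conduction rather than failed delivery.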